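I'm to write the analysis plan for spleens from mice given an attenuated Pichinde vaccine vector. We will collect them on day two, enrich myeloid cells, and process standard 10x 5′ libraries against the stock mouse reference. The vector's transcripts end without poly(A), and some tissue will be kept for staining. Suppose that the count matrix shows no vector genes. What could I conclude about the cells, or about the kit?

This would be a blank result with a ready-made excuse, since the target lacks the structure that the assay is meant to recognize. Such excuses stop people from asking whether the target was ever looked for. Capture may extend beyond its intended class, while a counting program cannot report anything missing from its list.

The mouse reference has no Pichinde genes, so my matrix would be blank however much vector RNA had been sequenced. I could conclude nothing about either cells or kit, and blaming oligo-dT might lead me to repeat an animal experiment needlessly.

In cultured human blood cells, that same unmodified kit detects Pichinde RNA in about one monocyte in three a day after exposure. Priming inside the RNA is possibly responsible. A spleen on day two could hold far less vector, so I have grounds to look but no fraction to expect.

I'll specify a pilot on one vaccinated and one mock spleen, with at least 30,000 reads per cell. Both will be aligned to the mouse genome plus NP, GP, L, Z and transgene coding sequences, each annotated as a gene. Real cellular signal should be absent from the mock and stand above that in empty droplets. I'll consider custom primers only if it remains poor while staining shows vector in the tissue.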